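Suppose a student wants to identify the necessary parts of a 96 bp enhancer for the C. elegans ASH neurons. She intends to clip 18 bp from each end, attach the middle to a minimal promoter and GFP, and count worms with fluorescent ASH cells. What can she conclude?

**Would ASH fluorescence show that the ends are unnecessary?**

No. The trimmed twk-16 enhancer still labels its target, faintly and among many other neurons, although replacing its flanks at constant length eliminates expression.

**What should she add?**

She should build 96 bp versions replacing each end and both, then compare all constructs with the original, scoring ASH and other cells separately. Whether her enhancer resembles twk-16 needs checking.

**What if clipping preserves expression but replacement destroys it?**

She should keep the ends and map within the whole enhancer.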